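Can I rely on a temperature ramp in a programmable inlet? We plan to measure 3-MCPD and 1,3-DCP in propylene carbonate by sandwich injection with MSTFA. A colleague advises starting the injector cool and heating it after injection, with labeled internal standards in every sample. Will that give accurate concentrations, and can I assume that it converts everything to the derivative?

You can rely on it for accurate concentrations, provided each analyte has its own labeled analogue added before extraction. You cannot assume complete conversion.

Ramp from 60 to 250 °C at 2 °C/s, with 120 seconds splitless. Relative to a standard derivatized in a vial, expect most of the response for 1,3-DCP and about half for 3-MCPD. The analogues cancel those proportional losses. A constant-temperature inlet does better near 100 °C than at 200–250 °C, yet still gives under half. Some of the ramp's advantage may come from the different injector and liner.

Temperature effects differ between labs, so check the sensitivity on yours. Inject a standard in triplicate with the ramp and at fixed settings of 100 and 250 °C. Compare raw areas, because ratios won't reveal the losses.

If you need full conversion, react the samples in sealed, unpierced vials at 70 °C for 60 minutes. Otherwise, use the ramp with both analogues, switching to a fixed setting only if it gives your weaker analyte a larger repeatable peak.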